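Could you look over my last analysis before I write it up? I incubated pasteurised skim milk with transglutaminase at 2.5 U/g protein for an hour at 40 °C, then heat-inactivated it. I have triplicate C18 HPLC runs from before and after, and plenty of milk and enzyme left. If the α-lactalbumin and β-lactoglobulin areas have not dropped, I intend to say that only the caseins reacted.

Hold that sentence until you have separated the proteins by size on a gel. Cross-linked material probably shares retention times with whey proteins, so their peaks can even increase while monomers are being consumed.

Repeat the treatment at 0, 1, 2.5 and 3 U/g with identical heating, and keep some milk unheated. Load everything beside milk protein standards on non-reducing 4–20% SDS-PAGE. Progressively fainter whey monomer bands would contradict your claim. Make it only if calibrated densitometry against the heated blank rules out a meaningful loss. Another HPLC method would not settle this.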